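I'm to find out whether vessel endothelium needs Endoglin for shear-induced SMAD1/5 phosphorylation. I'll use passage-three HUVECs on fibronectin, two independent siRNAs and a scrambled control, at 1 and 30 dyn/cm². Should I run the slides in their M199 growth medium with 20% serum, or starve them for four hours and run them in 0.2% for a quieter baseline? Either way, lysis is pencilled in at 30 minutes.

Off-target silencing is the obvious worry, but two independent siRNAs should expose it.

What bothers me more is that quieting the baseline also removes the pathway's input. A helper that gathers something scarce can look indispensable, yet hardly be missed when there is plenty.

Endoglin helps capture BMP9, and my only supply is serum. At 0.2% I'd have roughly 1–30 pg/mL, while the receptor ALK1 responds half-maximally near 50. Blood carries far more. That is probably why knockdown blunts the 30-minute response in 0.2% serum and has no detectable effect in 20%. With starved slides, I'd overstate what a vessel needs.

There is also something I couldn't have deduced: after 24 hours of flow in 20% serum, knockdown raises pSMAD1/5 at both shears. One early harvest would miss that.

So I'll skip starvation and keep 20% serum throughout, static controls included. Separate slides get lysed at 30 minutes and 24 hours, with the long high-shear runs ramped up gradually. A starved, 30-minute set in 0.2% can come along as the ligand-limited comparison. I'll compare knockdown with control inside each condition, and call Endoglin required only if the deficit survives in rich medium.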